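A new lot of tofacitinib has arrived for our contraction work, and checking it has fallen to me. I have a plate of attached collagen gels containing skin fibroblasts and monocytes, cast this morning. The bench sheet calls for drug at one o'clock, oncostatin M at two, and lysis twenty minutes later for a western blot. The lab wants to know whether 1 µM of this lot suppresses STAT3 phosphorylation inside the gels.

The essential step is to compare drug and matched vehicle under the same cytokine stimulus, with unstimulated gels as the baseline. I would stagger additions if I were scoring contraction days after casting, because a starting dose can fail to block a response that develops later. Here I supply the signal myself and lyse eighty minutes after dosing, so there is no long lag to cover.

One pretreatment will do. I will follow the sheet in triplicate, divide phospho-STAT3 by total STAT3, and pass the lot if it suppresses the induced rise.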